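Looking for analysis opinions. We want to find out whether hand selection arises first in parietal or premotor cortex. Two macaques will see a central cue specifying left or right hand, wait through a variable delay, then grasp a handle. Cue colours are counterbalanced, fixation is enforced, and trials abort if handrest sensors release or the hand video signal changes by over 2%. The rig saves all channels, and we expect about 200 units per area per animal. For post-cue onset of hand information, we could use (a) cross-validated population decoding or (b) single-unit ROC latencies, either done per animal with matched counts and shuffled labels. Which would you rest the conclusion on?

With about 200 units per area, decoding can pool weak signals, whereas single-unit ROC latencies depend heavily on firing rate and describe only units that cross a threshold. That inclines me towards decoding, provided its onset means what we want it to mean.

Suppose parietal cortex leads. Colour coding is dealt with by counterbalancing, gaze by the central cue and fixation, and unequal sampling by matched counts. The variable delay separates the cue from the grasp. But a monkey told which hand to use can brace or slightly unload it without releasing the handrest or changing the video by 2%. That adjustment would be hand specific, and parietal cortex receives strong proprioceptive input. Either analysis could read the feedback as selection. Shuffling labels would not expose it, because the movement really does follow the label, and both animals could share the habit.

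Suppose instead that premotor cortex leads. The command for that same small adjustment, followed by its sensory return to parietal cortex, would give exactly that order. A stronger premotor signal could also cross threshold sooner despite starting simultaneously, although single-unit latencies suffer at least as badly from this. A tie could simply reflect noisy onsets, which again favours pooling.

So the risk that neither option handles is movement below the abort thresholds. It may well begin too late to matter, but accepted trials do not establish that. Since the rig saves everything, finding out needs no extra recording.

I would rest the conclusion on population decoding in each animal, with two precautions. First, define onset at a fixed fraction of each area's own peak above chance, to limit the influence of signal strength. Second, decode the cued hand from the saved handrest and video signals in the same trials and time bins. If they stay uninformative until after both neural onsets, report the order as preceding detectable movement. If they diverge earlier, repeat the comparison on trials matched for those signals, and claim an order of selection only if the lead survives.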